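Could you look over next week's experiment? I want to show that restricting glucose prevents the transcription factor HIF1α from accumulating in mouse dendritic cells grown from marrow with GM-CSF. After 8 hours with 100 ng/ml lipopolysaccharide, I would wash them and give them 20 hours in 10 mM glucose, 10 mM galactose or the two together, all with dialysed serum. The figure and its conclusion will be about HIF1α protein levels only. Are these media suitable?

Swapping in galactose is most people's first choice, and here it works. It fails in these activated cells when the question concerns the energy sensor AMPK or the growth regulator mTORC1, because low glucose activates the former and inhibits the latter while galactose does neither.

Your conclusion stops at HIF1α, and both treatments prevent its accumulation in this system. Their routes differ, but your claim does not depend on the route. Lyse quickly, blot HIF1α with a loading control, and compare galactose with your two glucose-containing conditions. Go ahead with those media.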